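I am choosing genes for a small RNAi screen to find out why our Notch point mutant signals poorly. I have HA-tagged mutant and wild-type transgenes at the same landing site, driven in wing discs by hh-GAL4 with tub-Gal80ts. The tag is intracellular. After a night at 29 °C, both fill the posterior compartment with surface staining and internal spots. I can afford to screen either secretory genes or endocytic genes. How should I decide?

First find the step at which the mutant departs from wild type. Overnight staining mixes protein of all ages, so a spot could be on its way out or on its way back. You can separate these with a far shorter induction than you might expect. Two hours can already label single, well-separated cells, with Notch still in the endoplasmic reticulum (ER).

1. Raise both genotypes at 18 °C and give them two hours at 29 °C.
2. Fix some immediately. Return the rest to 18 °C and fix them one, two and four hours later.
3. Search the posterior compartment at high magnification, using the anterior as background. Collect stacks through the whole cell height, because apical sections can miss the earliest signal.
4. Shorten the warm period if positive cells merge, and extend it if you find none.
5. Identify each location with a marker. Expect wild type in Calnexin-positive puncta around the nucleus at first, and in Golgin84-positive Golgi apical to the nucleus after one hour. By two hours it should cover the apical membrane, which you can compare with endogenously tagged Notch. By four hours, also look for it with Rab5, Rab7 and a DNA stain.
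6. Confirm that wild type passes through these locations in order before judging the mutant.

A mutant that stays in the ER or Golgi while wild type reaches the surface points to the secretory set. One that arrives normally but fails to enter endosomes points to the endocytic set. Nuclear HA suggests cleavage, even if target genes are not yet detectable. To examine removal from the membrane, induce for about 14 hours and chase for about 28.

These timings rest on limited, qualitative evidence, so let your wild type calibrate them. Matching patterns would leave modest rate differences possible and would justify neither screen on their own.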